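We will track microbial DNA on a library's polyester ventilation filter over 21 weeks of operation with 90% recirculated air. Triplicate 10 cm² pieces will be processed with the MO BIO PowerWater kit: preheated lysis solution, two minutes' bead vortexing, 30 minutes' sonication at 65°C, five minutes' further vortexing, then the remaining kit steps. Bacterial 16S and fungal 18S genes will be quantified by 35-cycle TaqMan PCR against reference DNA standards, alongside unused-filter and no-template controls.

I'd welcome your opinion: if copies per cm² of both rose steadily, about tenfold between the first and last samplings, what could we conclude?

The reference standards are clean DNA, whereas the samples come from increasingly dusty filter. Humic material and metals in that dust could inhibit PCR, and the error would not cancel across dates because late pieces carry more dust. Neither negative control would reveal it. However, PowerWater includes an inhibitor-removal step, and any remaining inhibition should depress late samples most, shrinking the rise. To create a tenfold increase, inhibition would have to delay the cleanest samples by about 3.3 cycles more than the dirtiest, which is implausible. Diluting or spiking a late extract would show whether the rise was understated.

The standards also bypass extraction, so incomplete lysis and DNA left on the polyester will lower the absolute counts. A constant fractional loss cancels in the ratio between dates. Recovery could shift with dust loading or the proportion of tough spores, but it would need to improve steadily by about tenfold for both targets to explain the result. That is unlikely with identical bead beating and heated sonication, provided the first samples lie above the blanks and within the standard curve.

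Early and late communities may also differ in ribosomal gene copies per cell, particularly among fungi. This limits conversion to cell numbers, but leaves the result in gene copies intact.

The sound conclusion is that bacterial and fungal DNA accumulated on the filter during operation, giving about ten times as many recoverable gene copies per cm². Continued capture from the passing air is sufficient to explain this. Because qPCR also counts dead and dormant cells, the rise does not establish viability or growth on the filter, nor does it imply that airborne concentrations in the library increased.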